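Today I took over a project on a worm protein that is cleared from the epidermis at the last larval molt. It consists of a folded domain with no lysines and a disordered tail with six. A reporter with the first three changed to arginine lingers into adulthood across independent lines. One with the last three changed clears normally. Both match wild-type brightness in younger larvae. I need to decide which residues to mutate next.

Several substitutions in one folded domain can conceal a stabilizing change among them, so normal clearance of such a mutant cannot exclude the domain. Does that affect my choice? This fold has no lysines and was never altered, and one tail group already gives clear persistence. I can simply follow that positive group.

I will mutate its three lysines individually and score retention in age-matched animals from independent lines. If one single persists, I will compare it with the other two combined. If none does, I will try pairs.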